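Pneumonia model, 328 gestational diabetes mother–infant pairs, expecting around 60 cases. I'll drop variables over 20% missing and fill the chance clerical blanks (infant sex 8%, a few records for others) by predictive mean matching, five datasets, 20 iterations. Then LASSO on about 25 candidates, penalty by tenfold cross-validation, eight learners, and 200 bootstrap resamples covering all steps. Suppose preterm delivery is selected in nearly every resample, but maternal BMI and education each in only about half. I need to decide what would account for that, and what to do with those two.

If this model misled despite passing its checks, one candidate would be imputation, since a distortion repeated in every resample could escape the bootstrap. To explain the pattern, however, it would have to alter BMI or education substantially. Only a few of their values are missing, the blanks arose by chance, and predictive mean matching draws from observed values. Even infant sex involves only about 26 records. Imputation is therefore very unlikely to turn a stable predictor into one selected half the time.

The amount of information matters much more. With about 60 cases and 25 candidates, there are only two or three events per candidate. The standard error of a log odds ratio per standard deviation is roughly 0.14, so a modest odds ratio of around 1.2 sits near the threshold for selection. Small changes in the sample and the cross-validated penalty will move such a variable in and out, while a strong predictor such as preterm delivery stays. Even a noise variable can reach 50% under a lenient penalty, so that frequency is not the probability of a real effect.

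Correlation could contribute too, because LASSO may alternate between variables carrying the same information. BMI and education are usually only modestly correlated, making pure substitution less likely. The existing resamples can settle this: substitutes would rarely appear together and one would nearly always be present, whereas independent selection would include both about a quarter of the time.

The best reading is that preterm delivery is a stable predictor, while BMI and education carry weak or partly redundant signals that this sample cannot resolve. The plan can stand. Both should remain candidates, with the prespecified penalised fit deciding their inclusion and weight. Their selection frequencies should be reported alongside optimism-corrected discrimination and calibration, without presenting either as an established risk factor or as irrelevant.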